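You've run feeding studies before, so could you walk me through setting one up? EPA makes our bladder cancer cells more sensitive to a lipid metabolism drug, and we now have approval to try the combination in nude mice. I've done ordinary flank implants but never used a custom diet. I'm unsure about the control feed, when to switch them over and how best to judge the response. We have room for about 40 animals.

I'd run four groups of ten: control or EPA diet, each with vehicle or drug.

1. Order irradiated, purified AIN-93G diets with about 1 to 2% EPA by weight, substituting high-oleic oil in the control. Match calories, fat and antioxidants, which chow won't do.
2. Store sealed portions at -20°C and replace feed every day or two, because EPA oxidizes.
3. Acclimate everyone to control feed for a week, implant, and randomize by cage at 50 to 100 mm3, with at least three cages per group.
4. Switch diets then, so EPA can't affect engraftment, and start dosing a week later.
5. Measure tumors blind twice weekly, alongside body weight and intake, since eating less slows growth.
6. Make viable burden your primary endpoint, since with this combination fluid and necrosis may preserve size as cancer cells die. Harvest after equal treatment times, and multiply drained weight by the non-necrotic, pan-keratin-positive fraction of whole sections.
7. Test the diet by drug interaction on log burden, with growth rates and weights secondary. Confirm tumor EPA content.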